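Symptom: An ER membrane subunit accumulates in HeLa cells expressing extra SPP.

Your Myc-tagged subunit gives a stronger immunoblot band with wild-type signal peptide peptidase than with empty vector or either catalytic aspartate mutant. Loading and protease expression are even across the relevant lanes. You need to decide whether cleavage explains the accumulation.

This pattern can arise through cleavage, or because the aspartates help SPP hold and protect the uncut subunit. Both mutants would fail either way. To distinguish these causes, leave the aspartates intact and mutate the PAL motif. Verify normal expression and localization and no cleavage of a known substrate, then compare accumulation and co-immunoprecipitation across constructs. Continued accumulation with the PAL mutant means proteolysis is not required. If every inactive version loses the effect, retained binding supports cleavage, while lost binding leaves the matter undecided.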